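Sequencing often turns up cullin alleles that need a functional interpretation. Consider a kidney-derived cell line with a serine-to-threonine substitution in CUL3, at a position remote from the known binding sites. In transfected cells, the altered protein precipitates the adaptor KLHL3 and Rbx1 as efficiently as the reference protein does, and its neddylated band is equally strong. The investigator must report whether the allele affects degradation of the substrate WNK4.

These results establish that the ligase assembles. They leave open whether it captures WNK4, a step that the scaffold can also influence. A chemically mild variant can pass all three checks and still produce no visible substrate loss. Of the following steps, the second and fourth most directly guard against a false verdict of neutrality.

First, measure function. Titrate wild-type CUL3 to a nonsaturating dose that clearly reduces WNK4. If the normal ligase does not control WNK4 in these cells, the procedure does not apply. Compare vector, wild type and variant at matched cullin and adaptor expression. With S as WNK4 normalized to a loading control, relative activity is (S_vector − S_variant)/(S_vector − S_wild-type). One denotes normal behavior, and zero denotes no effect.

Second, measure recruitment under the same three conditions. Precipitate KLHL3 and express the WNK4 recovered relative to the KLHL3 recovered. Apply a proteasome inhibitor shortly before lysis and verify that inputs are similar. Otherwise, a defective ligase leaves surplus substrate, which can make poor binding look adequate.

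Third, locate the fault. Normal assembly with low recruitment points to substrate capture. If both are normal but WNK4 persists, investigate ubiquitin transfer.

Fourth, challenge the original line alongside several wild-type lines. Deplete CUL3 and KLHL3 in separate cultures, confirming each knockdown. WNK4 should accumulate where the ligase was working, and failure to accumulate suggests that there was little activity to remove. For substrates whose degrons need priming, also inhibit the responsible kinase.

Fifth, confirm turnover by measuring half-life, ubiquitination and mRNA, with degron-mutant WNK4 as a negative control. Rescue by wild-type CUL3 or allele correction strengthens the attribution.

The evidence for scaffold effects of this kind is limited and qualitative, and their structural basis is unknown. Weak recruitment may explain only part of a defect. Do not presume that most variants behave this way, and restrict the report to the substrate tested.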